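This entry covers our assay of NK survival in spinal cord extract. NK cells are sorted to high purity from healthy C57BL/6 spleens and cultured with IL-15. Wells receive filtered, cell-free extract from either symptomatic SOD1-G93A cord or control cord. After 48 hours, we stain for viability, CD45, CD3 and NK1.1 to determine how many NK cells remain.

1. Use the ordinary live CD45+CD3−NK1.1+ gate. NK1.1-expressing microglia and macrophages can inflate it in dissociated diseased cord, but these wells contain only sorted NK cells. Reports of that effect are mixed, so check lineage if you ever add cord cells.
2. Add counting beads, because percentages miss cells that have disintegrated.
3. Multiply gated events by beads added, then divide by beads acquired, to obtain survivors per well.
4. Compare extracts within each spleen donor, since baseline survival varies between preparations.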